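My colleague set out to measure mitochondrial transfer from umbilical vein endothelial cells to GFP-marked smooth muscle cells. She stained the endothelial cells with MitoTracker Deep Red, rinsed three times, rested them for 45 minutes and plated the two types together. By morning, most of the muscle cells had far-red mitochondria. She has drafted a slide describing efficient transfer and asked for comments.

The slide's claim is premature. Donors rested so briefly still give off dye, which could produce this picture without any organelle changing cells.

She should repeat the experiment, staining a day ahead. After a PBS rinse and five medium washes, the attached donors need about 24 hours in dye-free medium, followed by two more washes at harvest.

Since that duration is not established for every system, she should also expose muscle cells overnight to filtered medium conditioned overnight by the rested donors. Staining above an unstained-donor control means leakage persists.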